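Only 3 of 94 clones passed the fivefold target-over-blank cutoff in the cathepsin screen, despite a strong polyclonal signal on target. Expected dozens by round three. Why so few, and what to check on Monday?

My best bet is that the polyclonal signal oversold the pool, since a few strong binders can saturate it. I'll check the raw readings first.

If both target and blank are high, I've probably enriched sticky clones and should repeat round three with a different blocker and preabsorption. Milk and serum also contain bovine cathepsins, and cross-reactive clones can survive preabsorption, so if clones bind such a blocker but not unrelated proteins, I'll test the closest bovine cathepsin directly. If many sit at two- to fourfold over clean blanks, I may have poor phage production, so I'll regrow those with good aeration, removing glucose after rescue. If the rest are flat, binders are probably rare, and I'll screen two more plates, including round two.

On Monday I'll start cultures of the three hits and a dozen near misses, then test them beside the diluted pool on fresh cathepsin, blocker and an unrelated protein with the same tag. Fresh antigen matters because many cathepsins unfold at neutral or alkaline pH. I'll also sequence the hits, which may be enough.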